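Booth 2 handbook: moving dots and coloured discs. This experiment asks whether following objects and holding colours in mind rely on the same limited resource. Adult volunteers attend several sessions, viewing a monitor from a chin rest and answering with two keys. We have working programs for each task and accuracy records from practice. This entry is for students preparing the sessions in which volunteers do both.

1. Give both tasks the same start and finish, and reveal the one required answer last. Running tracking inside the memory delay makes the colours outlast a task that volunteers may favour. Memory can then take the cost while tracking looks independent, even when both are calibrated and tracking is answered first.

2. Before the main sessions, calibrate dot speed and colour count individually, because spare capacity hides costs. Run about 50 broadly spaced and 50 near-threshold trials per task. Aim for 70% correct, which practice should lift to about 75%.

3. Show the colours and target rings together for 1.2 seconds, allowing both to be encoded. Ring five of ten black dots, keeping colour for the memory items.

4. Remove the rings, whiten the stationary discs, and move the dots for several seconds. Keep all objects at least 2.5 degrees apart to limit confusion.

5. Stop the motion and present both probes at once. Ring one dot, a target on half the trials. Restore the colours, with one replaced by a new colour on half the trials.

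6. Only now ask one randomly chosen question. Volunteers must maintain both tasks, and no first response can disrupt a second.

7. Use identical displays for single-task blocks, saying which set to ignore, so that stimulation is matched.

8. Collect roughly 250 responses per task and load from each volunteer. Fit individual logistic regressions with task, load and their interaction. Each cost is logit(single accuracy) − logit(dual accuracy), where logit(p) = ln[p/(1−p)].

9. Confirm that baselines stayed below ceiling and individuals match the group's direction. If only one task suffers, examine timing and priority before claiming independence.

10. Interpret cautiously. The evidence is limited and does not separate the effects of timing, response count and target number. Mutual costs may also arise during encoding. Separate encoding periods suit questions about storage alone, but an absent tracking cost then means little.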